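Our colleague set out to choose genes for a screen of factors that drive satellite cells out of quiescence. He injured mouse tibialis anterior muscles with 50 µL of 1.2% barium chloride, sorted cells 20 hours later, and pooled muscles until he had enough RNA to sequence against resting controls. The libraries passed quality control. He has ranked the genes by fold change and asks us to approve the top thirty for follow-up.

The pairing of 50 µL with a 20-hour harvest is the concern. That volume destroys most satellite cells and holds back division, so his ranking may reflect damaged, lagging survivors. Pooling cannot correct this, and normal regeneration later would not validate it. Before choosing genes, he should repeat the injury with 10 µL at the same concentration, still expecting to lose about half the cells. As that dose has not been optimised, he should compare absolute yields and Pax7 sections with uninjured muscle and confirm coverage, then rebuild the ranking.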